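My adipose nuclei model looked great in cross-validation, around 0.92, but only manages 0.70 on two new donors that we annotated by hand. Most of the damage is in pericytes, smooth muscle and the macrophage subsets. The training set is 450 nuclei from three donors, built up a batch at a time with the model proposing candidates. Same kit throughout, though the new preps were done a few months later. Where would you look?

I would look first at the cross-validation, because 0.70 is probably closer to your real performance. Random folds put the same donors on both sides, and nuclei proposed by the model are not a representative sample. With only 450, each difficult class may rest on a handful from one donor.

Tabulate your labels by class and donor, then rerun with one donor held out at a time, using the same metric and comparing per-class recall. If the same classes collapse, you need broader training data. Aim for 50 or more nuclei per weak class, spread across donors and chosen from mural and myeloid subclusters independently of the model's suggestions.

Next comes label consistency. Pericytes and smooth muscle form a continuum, as do macrophage subsets, and accepting a model's proposal can draw a different boundary from annotating unaided. Blindly relabel about 50 nuclei from each set. If you often disagree with the earlier calls, write down marker rules and correct the labels, using RGS5, ABCC9 and KCNJ8 against MYH11 and CNN1 for mural cells, and LYVE1 and FOLR2 against TREM2 and LPL for macrophages.

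Third is a prep difference, which is likelier if the held-out old donors score well. Compare UMIs, genes detected and ambient ADIPOQ or PLIN1 within each affected class, and confirm that both sets used the same reference, intron counting and normalization. Reprocess them identically if not, and run CellBender or SoupX on all five if background differs.

The confusion matrix is a useful shortcut. Swaps between sibling types point to sparse or inconsistent labels, while calls drifting toward adipocytes point to ambient RNA or doublets.

Also check how the model chose its candidates. Picking around a moderate uncertainty percentile, such as the 75th, can train a worse classifier than random picking, possibly because it skips the hardest boundaries. If yours did that, remove doublets separately, label the most uncertain nuclei in further rounds, and see whether held-out recall improves.

If the subtypes still won't transfer, predict mural cells and macrophages as broad classes and subcluster afterward. Adding one new donor to training should help, but keep the other out for testing.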